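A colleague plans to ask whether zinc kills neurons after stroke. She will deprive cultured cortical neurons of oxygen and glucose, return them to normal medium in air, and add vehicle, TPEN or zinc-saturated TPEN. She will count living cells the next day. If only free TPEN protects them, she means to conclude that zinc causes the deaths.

That conclusion could credit zinc with damage done by another metal. In aerated, zinc-free buffer, TPEN strips Cu(I) from a strong synthetic ligand, with oxygen trapping it as Cu(II). Zinc preloading blocks this, so her control cannot separate the two metals. TPEN also lowers copper and manganese in copper-loaded fibroblasts. She adds it after oxygen returns, but free zinc limits capture in buffer, so copper loss in her neurons is something to measure.

She should first try adding the membrane-permeant Cu(I) chelator PSP-2, free and preloaded with equimolar Cu(I), with 10 µM for five hours as a starting exposure. Uninjured cultures should get every treatment too, as toxicity from the loaded form could pass for lost protection. Inductively coupled plasma mass spectrometry should confirm that total copper fell before she trusts a negative.

If only the free PSP-2 protects and its loaded form is harmless, she should pursue copper, though zinc could share the blame. Otherwise, she should call zinc-reversible protection probably metal-dependent until copper and manganese checks and independent evidence support zinc.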